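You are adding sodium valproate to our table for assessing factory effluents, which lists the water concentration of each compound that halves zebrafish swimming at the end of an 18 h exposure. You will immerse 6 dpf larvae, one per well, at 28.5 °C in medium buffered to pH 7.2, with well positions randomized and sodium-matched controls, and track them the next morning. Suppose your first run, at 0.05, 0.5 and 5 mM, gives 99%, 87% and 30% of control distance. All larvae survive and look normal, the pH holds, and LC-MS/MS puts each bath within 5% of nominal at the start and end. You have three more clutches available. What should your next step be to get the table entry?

Your results put the halfway point between 0.5 and 5 mM, and interpolating on a logarithmic scale gives roughly 2 mM. A tenfold gap is too wide for a table entry, so the natural next step is a finer concentration series.

Before spending the clutches, consider what could make a carefully measured value misleading. Loss of compound is answered by the bath measurements, sodium by the matched controls, and plate position by randomization. Survival and normal appearance argue against the reduction simply reflecting dying larvae.

The strongest remaining candidate is uptake. Valproate is mostly ionized at pH 7.2, so it may enter slowly, and the concentration inside the larvae could be well below that in the bath, or still rising at 18 hours. That would matter if you were reporting potency at a tissue target. Your table, however, lists the water concentration that produces an effect after a fixed exposure. Limited uptake is part of that quantity, and measuring tissue levels would not change the entry. A more acidic effluent could be more potent, but your pH held, so the value applies under a defined condition.

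Nor do you need to establish whether the larvae are sedated or subtly unwell, since either counts toward reduced swimming. What remains unknown is the shape of the curve and how much it moves between clutches, and you have the material to settle both.

Run all three clutches under the same conditions at 0.5, 1, 1.5, 2.2, 3.3, 5 and 10 mM, each with its own sodium-matched controls. Keep the tracking time the same each morning, since activity varies through the day. Fit the concentration giving 50% of control distance for each clutch, and enter the geometric mean with its confidence interval, labeled as sodium valproate at pH 7.2. I am confident in this plan and expect, less firmly, a value between 1.5 and 3 mM.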